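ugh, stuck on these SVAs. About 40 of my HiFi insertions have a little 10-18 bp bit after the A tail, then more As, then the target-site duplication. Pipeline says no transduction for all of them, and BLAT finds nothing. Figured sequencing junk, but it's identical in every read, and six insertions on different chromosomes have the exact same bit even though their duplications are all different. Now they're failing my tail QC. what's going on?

These are most likely real, very short 3' transductions. Transcription ran past the source SVA's tail into its flank, giving you SVA, old tail, flank, new tail, then the duplication. That flank starts with the source's own target-site duplication, which is often all a bit this short contains. Your six would share a source element or lineage, with different duplications because they inserted independently. BLAT generally needs 20 to 25 bases, and your pipeline probably has a minimum length too.

The other candidates are an interruption inherited from the source's A tail, likelier if the bit is very A-rich, or an SVA end fragment missed by your annotation. Identical reads make sequencing error very unlikely.

Here's how I'd sort it out, starting with the six:

1. Orient everything to the SVA strand, extract the bits and group them, ignoring A-run length. Compare them with the SVA consensus to exclude missed element sequence.
2. Extract the tail and about 200 bp downstream of every reference SVA, respecting strand, and search for each bit with seqkit locate, exactly first and then with one mismatch. Don't search genome-wide, where the shorter ones will hit by chance.
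3. Check where the hits fall. A source should match immediately after its tail, starting with its own duplication. A hit between two A runs inside an element's duplication pair suggests a sibling carrying the same transduction, or an inherited interruption. Don't require a second poly(A) signal, as these short events can lack one.
4. If nothing matches, search the flanks of nonreference SVAs in your calls, then T2T-CHM13 and pangenome assemblies, since the source may be polymorphic.
5. Confirm candidates by subfamily and shared variants in the element body, outside the VNTR. Short, A-rich bits can still match by chance, so test unrelated SVA flanks to see how short a match you can trust.

For QC, allow a short interruption between two A runs and score the terminal run next to the duplication. Keep all 40 if their junctions are otherwise sound, labelling unmatched ones as unresolved, and report transduction rates with and without the short calls. Search your passing calls for the same bits too, since you may find more members of each family.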